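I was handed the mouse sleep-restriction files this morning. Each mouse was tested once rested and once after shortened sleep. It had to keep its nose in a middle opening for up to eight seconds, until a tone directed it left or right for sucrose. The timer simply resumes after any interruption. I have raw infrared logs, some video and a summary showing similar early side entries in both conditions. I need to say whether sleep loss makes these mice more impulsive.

Count the times each mouse pulled out and quickly came back before the tone without visiting a side, and analyze these alongside early side entries. That is my first job. Such premature initiations are cheap to make and may outnumber completed responses severalfold, so the summary could be missing a real effect. For now, I can say only that completed responses look alike.

I'll hide the condition labels, choose flicker and disengagement cutoffs from the withdrawal durations, and check on video that I am keeping real movements. Then I'll calculate both counts per trial, including repeats and dropping correction trials.

Long waits are where I most expect a difference, so I'll define short and long before unblinding and plot both rates by scheduled delay. My model needs sleep condition, delay, their interaction, sex and repeated measures. I'll also examine extreme mice, trials completed and mean reaction times.

I am borrowing from limited evidence in rats, so I'll report both effects and see how they compare. Excluding general hyperactivity would take separate activity recordings.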